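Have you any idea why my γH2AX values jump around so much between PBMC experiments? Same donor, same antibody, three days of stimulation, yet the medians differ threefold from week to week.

My best bet is that you are catching different proportions of cycling cells. γH2AX rises with activation and S phase, so at day three, small differences in stimulation can move the median a long way. Fix the seeding density, post-thaw rest, stimulus dose and harvest hour, then add a DNA dye and compare live, single T cells within each phase. Exclude apoptotic cells, which can be extremely bright.

The other likely cause is staining or instrument drift. Keep cell number and fixation time constant, dilute the antibody fresh and set gains with beads.

To tell these apart, freeze aliquots of one fixed, stimulated batch and stain one every run. If it jumps too, the problem is staining or acquisition. If it holds steady, look at culture and fixation.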